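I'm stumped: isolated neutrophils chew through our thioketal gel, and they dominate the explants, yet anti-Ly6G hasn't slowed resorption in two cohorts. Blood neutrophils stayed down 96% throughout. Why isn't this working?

Most likely, neutrophils still reach the implant despite low blood counts, and even a few may supply enough oxidant to cleave thioketals. Macrophages also supply oxidants, but unchanged resorption doesn't show that neutrophils are dispensable.

Compare depleted and control explants, early and midway through resorption, with H&E, S100A9 and F4/80. Anti-Ly6G masks surface Ly6G, so confirm the 96% with intracellular staining. Adding an anti-rat kappa antibody to rat 1A8 improves depletion, but may still leave enough cells.

Next, I'd test the oxidative burst directly in Nox2-deficient mice, matching controls for sex and background. If the gel persists, see whether resorption in wild-type mice stalls after irradiation and marrow transplantation, then resumes as neutrophils return. That would support a neutrophil role, though both tests also affect macrophages. If macrophages line the gel, try CSF1R blockade with and without anti-Ly6G.

Should nothing slow resorption, implant a matched gel with a noncleavable crosslinker to test for hydrolysis or mechanical erosion.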